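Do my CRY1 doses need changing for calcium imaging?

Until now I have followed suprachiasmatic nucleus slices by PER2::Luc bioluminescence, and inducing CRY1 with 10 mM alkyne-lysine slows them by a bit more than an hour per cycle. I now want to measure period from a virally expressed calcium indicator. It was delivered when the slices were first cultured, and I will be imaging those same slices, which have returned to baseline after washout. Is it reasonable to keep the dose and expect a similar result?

A clock reporter can be part of the oscillator it reports, so sensitivity to CRY1 can depend on which proteins the tissue carries. PER2::Luc attaches luciferase to one of CRY1's binding partners. When people leave that line for one with native PER2, such as pCry1-Luc, they should provisionally allow for up to twice the lengthening at high doses, and for activity at doses that had seemed ineffective.

You are imaging the very same slices. They still contain the PER2 fusion whether or not you collect its light, and the calcium indicator was already there during your earlier recordings. Only the signal you observe is changing, so your existing estimate applies.

Keep 10 mM, expect a bit more than an hour, and analyse the experiment as usual. Fit several cycles before and during treatment, take the difference for each slice, and compare it with vehicle. Calcium will peak earlier in the cycle than PER2::Luc does, but a steady offset between two signals has no effect on their period.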